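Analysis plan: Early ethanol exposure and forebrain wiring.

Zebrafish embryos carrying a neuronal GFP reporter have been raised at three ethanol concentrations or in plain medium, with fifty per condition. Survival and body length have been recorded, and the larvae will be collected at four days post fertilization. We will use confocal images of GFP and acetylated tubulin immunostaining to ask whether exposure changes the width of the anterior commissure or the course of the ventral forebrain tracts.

The conventional preparation is paraformaldehyde fixation followed by manual removal of the eyes, jaw and gills, but at around five minutes per brain it would demand about seventeen hours for this cohort. We will instead combine trichloroacetic acid (TCA) fixation with collagenase, which releases brains a batch at a time. This must be settled before collection, since easy digestion probably depends on TCA precipitating proteins without cross-linking them.

Every condition will be processed as follows.

1. Anesthetized larvae will be fixed overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, PBS, supplemented with 1% Triton X-100) and washed several times in PBST.
2. They will be rocked under observation in 1 mg/mL collagenase in PBS for 10–20 minutes. Repeated PBST washes will end digestion when breakup begins or 20 minutes have elapsed.
3. Brains will be released by gentle swirling in a Petri dish of PBST and collected.
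4. Blocking will last one hour in PBST containing 5% normal goat serum and 2% bovine serum albumin, without methanol or proteinase K treatment.
5. Antibodies against GFP and acetylated tubulin, initially at 1:1,000, will be followed by washes and secondaries at 1:500. Both incubations will run overnight at 4°C.
6. Brains will be mounted in PBS in layered electrical tape wells and rolled into a ventral view with the coverslip.

Support for this preparation is qualitative, and the optimal enzyme type and temperature are unknown. Spare larvae will therefore be digested beforehand for 10, 15 and 20 minutes at room temperature. We will select a time by intact brains per starting larva, tract continuity and retention of the forebrain. Recovery will also be reported by condition, since unequal losses could bias the comparison.

All measurements will use immunofluorescence, as TCA leaves bright-field morphology indistinct. Some antigens survive it poorly, so further markers will require validation against paraformaldehyde-fixed controls.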